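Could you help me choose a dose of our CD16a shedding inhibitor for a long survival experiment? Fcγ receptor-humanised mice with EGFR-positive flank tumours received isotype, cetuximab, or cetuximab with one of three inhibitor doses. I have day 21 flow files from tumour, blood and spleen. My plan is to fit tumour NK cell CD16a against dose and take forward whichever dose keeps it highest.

Your curve would be built on cells from inside the tumour, where effective treatment can leave CD16a lower, probably because synthesis and internalisation also shape surface levels. It could therefore favour your weakest dose.

Fit the blood files instead, using 100 × CD16a⁺ NK cells / all NK cells for each mouse. Confirm that cetuximab alone lowers this relative to isotype, then take forward the lowest dose that reliably prevents the loss. Evidence for this tissue difference is narrow, so plot the tumour values alongside, but let blood decide the dose.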